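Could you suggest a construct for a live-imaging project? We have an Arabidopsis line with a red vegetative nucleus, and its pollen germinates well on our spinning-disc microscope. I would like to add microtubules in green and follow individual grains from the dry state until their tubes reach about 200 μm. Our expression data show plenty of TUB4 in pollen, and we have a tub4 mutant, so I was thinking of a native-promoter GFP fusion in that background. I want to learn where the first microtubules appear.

I would build LAT52::mEGFP-MBD, where MBD is the microtubule-binding domain of MAP4. Your design is sensible for somatic cells, but tagged tubulins stay largely diffuse in Arabidopsis grains, even under their own promoters in the matching mutants. The reason is unknown. N-terminal mScarlet-TUB4 can label tubes, but it would miss the moment you care about. EB1 fusions will not rescue the experiment either.

First, establish which domain you are ordering. The conventional one is mammalian, whereas the pollen marker was described as coming from Arabidopsis. Put mEGFP at its N-terminus, clone it behind LAT52 in a binary vector such as pCAMBIA1300, and transform wild-type plants.

Next, screen hydrated grains as well as tubes, because good tubes do not guarantee good grains. Take a moderately fluorescent line with filaments in both to homozygosity.

Then validate it. Results vary between labs and the evidence is limited, so see for yourself how both stages compare with anti-β-tubulin immunofluorescence in wild-type pollen. Expect approximate agreement, and reject lines with extra bundling. About 15 minutes in 1.5 μM oryzalin should remove the filaments. Germination, tube growth rate and fertility should be normal at moderate expression, but measure all three. Keep the staining even if they look perfect, since a tube can grow almost normally with no microtubules.

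Finally, cross in your red nuclear marker. Place dry grains in a humid dish, begin acquisition and only then add germination medium with 0.5% agarose. Do not worry about an even signal before wetting. Within about two minutes, look for faint microtubules around the vegetative nucleus and sperm cells. A central cage should follow, and growing tubes should show long shank bundles, short subapical filaments and an almost empty apex.

When you write this up, allow that MBD may prefer certain microtubule populations or slightly change their behaviour.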